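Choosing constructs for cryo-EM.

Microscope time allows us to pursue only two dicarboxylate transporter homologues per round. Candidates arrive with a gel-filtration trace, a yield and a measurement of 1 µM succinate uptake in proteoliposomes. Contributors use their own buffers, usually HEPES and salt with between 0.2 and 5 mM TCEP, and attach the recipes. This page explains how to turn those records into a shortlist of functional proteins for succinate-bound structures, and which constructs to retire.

1. **Read the recipes before ranking the rates.** Highlight compounds carrying two or more acidic groups and calculate their final concentrations, including carryover. At millimolar levels they count as inhibitors until cleared, because they outnumber succinate thousands of times.

2. **Never retire a construct on an assay run in high TCEP.** This rule has the greatest effect on the shortlist. TCEP's three carboxylates resemble succinate's binding groups, and its bulk does not ensure exclusion. At 5 mM it can make an active transporter indistinguishable from empty liposomes, so sorting by raw uptake may just sort the buffers.

3. **Reassay in one common buffer.** Prefer no reductant. Where one is required, begin with β-mercaptoethanol or no more than 0.5 mM TCEP.

4. **Validate that buffer for each homologue.** The guidance derives from one protein, and some polycarboxylates do not bind. Titrate highlighted compounds against additive-free and protein-free controls, and select levels that do not change the initial rate. Match sodium, potassium and measured pH, since TCEP hydrochloride adds acid.

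5. **Find the cause of any inhibition.** An unrelated reductant at equal concentration, or an active cysteine-free variant, tests for redox effects. Recovery with extra succinate supports competition.

6. **Check additives intended for the grids.** Anything occupying the site could spoil a succinate-bound structure. Run thermal shifts with about 10 mM neutralised additive and 50 mM sodium, using succinate as the positive control. With CPM, include protein-free blanks and try 8 µg protein per 50 µl, because TCEP increases background. Stabilisation suggests binding without giving affinity, so the buffer with the highest melting temperature is not automatically best.

7. **Locate any binding.** A much reduced shift in a folded binding-site mutant implicates the succinate site.

8. **Make the shortlist from the new rates.** Weigh yield and homogeneity among the active constructs, and carry the validated additive concentrations through to freezing.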